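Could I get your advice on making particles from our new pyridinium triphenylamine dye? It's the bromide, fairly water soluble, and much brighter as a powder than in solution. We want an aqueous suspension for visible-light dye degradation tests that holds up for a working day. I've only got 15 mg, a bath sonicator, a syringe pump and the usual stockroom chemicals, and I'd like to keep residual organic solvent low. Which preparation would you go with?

I'd precipitate it in water by exchanging bromide for hexafluorophosphate. That needs no organic solvent, and this charge-diffuse anion pairs well with pyridinium, so it should form emissive particles. Ordinary solvent injection into water would probably just leave your bromide dissolved.

1. Make 5 mL of 1 mM dye in water, which takes about 2.5 mg if the molar mass is near 500. Keep it dark.
2. Screen 1 mL samples at 0.1 mM dye with 1, 2, 5 and 20 equivalents of KPF6. Use your actual test medium, since other anions can change how much you need. Look for brighter emission and a laser pointer beam visible through the liquid, without flakes.
3. Choose the lowest ratio that gives particles and leaves a nearly colourless supernatant after hard centrifugation. Excess salt screens the charge that keeps particles apart.
4. Scale up by adding 1 mL of stock to 9 mL of the salt solution with vigorous stirring. A quick pipette injection usually gives smaller particles than slow pumping. Sonicate for five minutes in a cool bath if needed. Avoid heating and slow cooling, which grows larger crystals that may be less active.
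5. Check absorbance from the top of an unstirred sample at 0, 4 and 8 hours, with DLS if you can borrow it. Staying within about 10% is good enough. Make it fresh daily and don't dry it.

If it settles, halve the concentration or include 0.01 to 0.05% PVP before mixing, and put the same polymer in your controls. If you have no KPF6, screen 0.5 to 25 mM NaI, which should aggregate it much better than NaCl or NaBr. Those aggregates may redissolve on dilution, though, and iodide readily scavenges oxidants, so it may suppress degradation. If you only get coarse solid, wash the hexafluorophosphate salt, dissolve 1 mg in 0.2 mL acetone, inject it into 20 mL water and remove the acetone under gentle vacuum.

Test stability with the target dye present, because anionic ones such as methyl orange can precipitate with your cation and mimic degradation. Allow 30 minutes of dark equilibration, run dark and catalyst-free controls, and spin down aliquots before reading them.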